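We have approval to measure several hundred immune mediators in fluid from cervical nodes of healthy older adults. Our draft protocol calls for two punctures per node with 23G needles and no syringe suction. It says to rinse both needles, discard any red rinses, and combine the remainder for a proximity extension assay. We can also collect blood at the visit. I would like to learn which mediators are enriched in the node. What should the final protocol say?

The most useful change is to assay the second puncture's first rinse on its own, even when it is red. That tube tends to give richer profiles that agree better between people. Your draft could discard it, then weaken an already roughly hundredfold dilution by mixing in protein-poor rinses.

Specify fresh needles and four separate 1 mL rinses of ice-cold PBS per needle. After five minutes at 400 g, store each supernatant at −80°C and combine only the pellets.

Measure the contribution of blood directly. Load another 23G needle from a finger prick, expel it with 1 mL of PBS, and handle it like the aspirate. Serum at 1:100 offers a second reference. With the same detection rule for everything, list the mediators found in the aspirate but missing from that person's control. These are candidates for enrichment, although they could come from incoming lymph or damaged cells. In the pellets, few monocytes and enriched follicular helper T cells argue against heavy carryover.

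The size of the second puncture's advantage remains uncertain, so compare both first rinses in your earliest participants.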